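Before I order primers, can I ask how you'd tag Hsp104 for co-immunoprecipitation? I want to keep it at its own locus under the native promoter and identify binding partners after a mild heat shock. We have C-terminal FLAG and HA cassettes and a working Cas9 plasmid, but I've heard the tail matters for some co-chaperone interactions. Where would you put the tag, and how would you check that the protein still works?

I'd put 3xFLAG at the N terminus, just after the start codon, with a short glycine and serine linker. Hsp104's acidic tail binds TPR co-chaperones such as Sti1 and Cpr7, so a C-terminal tag could cost you partners even if thermotolerance looks normal.

Use Cas9 and a marker-free donor with 40 to 60 bases of homology on each side. Cut near the start codon, destroy the guide site with the insertion or a silent change, and sequence the locus.

Compare it with the untagged parent and a deletion strain:

- Blot with anti-Hsp104 before and after heat shock to confirm normal levels and induction.
- Give cells 30 minutes at 37°C, then 10 to 20 minutes at 50°C, and spot dilutions. Survival should match the parent.
- Check weak [PSI+] maintenance if you can, and luciferase reactivation for subtler defects. Thermotolerance alone can miss N-terminal domain problems.

If the tag impairs function, try a longer linker. Your C-terminal FLAG cassette is a reasonable fallback for partners that don't need the tail, and makes a useful comparison.

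For the IP, run a heat-shocked untagged control and elute with 3xFLAG peptide. Keep the clearing spin gentle, since Hsp104 bound to aggregates can pellet, and try ATPγS with magnesium to stabilize substrate binding.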